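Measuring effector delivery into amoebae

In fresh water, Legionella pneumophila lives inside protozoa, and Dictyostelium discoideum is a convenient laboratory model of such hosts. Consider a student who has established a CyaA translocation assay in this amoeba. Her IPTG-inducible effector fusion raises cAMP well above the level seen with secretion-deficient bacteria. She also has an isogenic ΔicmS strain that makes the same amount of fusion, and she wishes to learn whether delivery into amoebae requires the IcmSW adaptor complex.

A translocation signal reflects both the effector's requirements and the condition of the secretion apparatus. Deleting icmS can affect both, because the mutant loses the coupling protein DotL to ClpAP at the onset of stationary phase. Conventional motile cultures therefore differ in general export capacity even when their ages match. This damage occurs in broth, before any host is encountered.

The remedy is to use growing bacteria, whose Dot/Icm system is already active. The student first follows DotL by hourly immunoblots of both strains. She then induces early exponential cultures for roughly 2.5 hours and harvests in late exponential phase, while the mutant's DotL still equals the wild type's. Equal numbers of washed bacteria go onto the amoebae.

Relative export is mutant cAMP divided by wild-type cAMP, after the secretion-deficient value is subtracted from each. A low result indicates dependence provided that an independent control, RalF, stays near one and a dependent control, SdeA, falls sharply. Because this timing was developed for U937 infections, those controls also test whether it carries over to amoebae.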